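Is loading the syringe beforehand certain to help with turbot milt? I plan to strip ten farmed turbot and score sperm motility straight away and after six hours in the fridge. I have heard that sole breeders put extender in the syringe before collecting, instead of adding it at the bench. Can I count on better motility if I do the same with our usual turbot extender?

Best answer: No, you cannot count on it, but it is a sensible way to start. In cultured Senegalese sole without hormone treatment, milt collected dry and diluted a few minutes later has lower motility than milt drawn straight into modified Leibovitz medium, and fewer samples still have moving sperm after refrigeration. The likely reason is that immediate dilution cuts the time spent in undiluted urine. Whether the benefit carries over to turbot and your extender is unsettled.

Trying it costs almost nothing. Load a 1 ml syringe with 200 µl of extender, draw 50 µl of milt directly into it, and put it over ice. Take the first reading promptly.

You are already scoring at 0 and 6 hours, so take a dry sample from several of the males too, dilute it a few minutes later at the same ratio, and alternate which sample comes first. Count motionless samples as zeros. Collect into preloaded syringes for all ten fish, and keep that as your routine if it wins or ties.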